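An immunologist would naturally expect horse neutrophils to keep pace with those of other mammals, whose burst of oxidants peaks about a quarter of an hour after stimulation. Yet horse blood can take nearly an hour, for unknown reasons that may include protocol differences. A half-hour recording makes the response look feeble.

A biochemist can be similarly misled by a TANGO2-family protein mixed with oxidised heme. The absorbance peak that signals binding may take hours to emerge, possibly because the protein prefers reduced heme. In both cases, a timetable suited to prompt responders hides a real ability.

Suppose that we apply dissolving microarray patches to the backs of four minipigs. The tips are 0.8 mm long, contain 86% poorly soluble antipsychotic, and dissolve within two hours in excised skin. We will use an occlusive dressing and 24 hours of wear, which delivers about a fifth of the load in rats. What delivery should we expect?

Once again the allotted time is borrowed, so whatever runs late will go uncounted.

| Case | Source of schedule | Slow event | False verdict |
|---|---|---|---|
| Horse blood | Other mammals | Oxidant burst | Weak cells |
| Protein | Prompt binders | Peak growth | No binding |
| Minipig | Rats | Tip release | Useless patch |

The pattern suggests a shortfall, but its size is a fact about minipigs. Their living skin can take days to dissolve these tips, possibly because it supplies little water. Expect almost no depot, with delivery perhaps below 1%.

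Since removal takes the attached tips away, longer observation alone won't help. Establish wear time in live minipigs by comparing 24 hours, 48 hours and a longer period, with an assay covering delivery from below 1% to about 60%. Select the briefest tolerated wear after which tips have disappeared, residual drug has stopped falling and plasma exposure continues.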